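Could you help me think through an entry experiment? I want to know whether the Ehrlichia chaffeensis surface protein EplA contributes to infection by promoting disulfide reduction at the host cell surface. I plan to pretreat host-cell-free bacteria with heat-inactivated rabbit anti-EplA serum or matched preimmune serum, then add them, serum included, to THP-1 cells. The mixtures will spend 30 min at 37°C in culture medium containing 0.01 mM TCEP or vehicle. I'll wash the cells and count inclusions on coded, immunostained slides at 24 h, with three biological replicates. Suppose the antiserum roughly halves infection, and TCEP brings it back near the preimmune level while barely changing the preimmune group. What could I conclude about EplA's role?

Because the serum stays in the mixture, the first thing to consider is whether TCEP could rescue infection simply by damaging the blocking antibody. It would have to disable most of the blocking activity within 30 minutes. At 10 µM, it can reduce at most 10 µM of disulfide, and it faces competition from serum proteins and roughly 200 µM cystine if your medium is RPMI. Even IgG with reduced interchain bonds generally stays assembled and binds antigen, so this explanation is unlikely. That competition also means some of the reducing effect may be delivered by cysteine released from cystine, which would still be a rescue by reduction.

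A second possibility is that TCEP boosts infection independently of EplA. It would need to roughly double infection to offset the antiserum, yet your preimmune group barely changes. Unless that group is at a ceiling, with nearly every cell heavily infected, this argues well against a general boost. The selective rescue also weighs against simple agglutination or killing, which such mild reduction would hardly reverse, and heat inactivation removes the rabbit complement activity.

The remaining limit is location. TCEP does not readily cross membranes, which points to an extracellular step, but it reaches both bacterial and host surfaces. Since treatment is confined to the first 30 minutes, the inclusions at 24 hours reasonably report an early event, although they do not separate attachment from uptake.

You could conclude that EplA contributes to infection and that mild reduction bypasses the block, which supports your model that EplA promotes a disulfide reduction step during entry. It would not show that EplA is itself the reductase or that the relevant bonds belong to the host. To locate them, treat THP-1 cells or bacteria separately with TCEP and wash before combining them. Rescue by host pretreatment alone would place the step on the host surface.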